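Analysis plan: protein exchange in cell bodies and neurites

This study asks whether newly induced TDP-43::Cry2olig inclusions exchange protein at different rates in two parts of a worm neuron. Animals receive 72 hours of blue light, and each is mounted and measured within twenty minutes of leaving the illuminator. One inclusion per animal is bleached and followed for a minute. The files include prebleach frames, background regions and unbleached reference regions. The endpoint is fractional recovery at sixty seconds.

A quick comparison of raw intensities would confuse differences in brightness, bleach depth and imaging-related fading with differences in exchange. Routine normalization addresses these.

A further error would arise if flat traces were used to justify next-day experiments. Such inclusions can remain immobile through six hours of darkness but dissolve near twelve, eventually giving way to mainly nuclear fluorescence. Our measurements finish within twenty minutes on visible inclusions, and the endpoint concerns only that minute. Standard photobleaching analysis is therefore sufficient.

We will subtract background and divide each inclusion's signal by its background-corrected reference to obtain F. Recovery will be [F(60 s) − F(post)] / [F(pre) − F(post)], where pre and post denote immediately before and after bleaching. Traces that drift out of focus will be excluded before recovery is calculated. We will estimate the difference between compartments with a 95% confidence interval, accounting for batch.

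Conclusions will describe exchange just after induction. Evidence on persistence varies by laboratory, so anyone extending this work should first count inclusions at their intended delay.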